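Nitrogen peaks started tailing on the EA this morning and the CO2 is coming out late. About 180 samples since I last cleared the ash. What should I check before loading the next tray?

Clear the ash first. After 180 samples it's the likeliest cause, since a plug restricts the helium flow and holds samples above the hot zone. Note the outlet flow and inlet pressure beforehand, isolate the mass spectrometer, then cool and vent as your manual directs. Empty or replace the insert, and check that the packing beneath hasn't fused.

If the flow is still low, look at the water trap and replace it if it's wet or caked. Then leak test, especially the reactor seals and autosampler. Raised backgrounds at masses 28 and 40 point to air getting in, while low flow in a tight system suggests a blockage, possibly sintered copper. Change the copper if it's mostly blackened or mass 30 is up.

If flow is normal but CO2 remains late, check the GC oven temperature and bake out the column within its rated limit. On an instrument with a CO2 adsorption trap, check its heating instead.

Once backgrounds settle, run two blanks, a couple of conditioning samples and three to five standards. Load the tray when retention times and peak shapes are back to normal and precision is about 0.2‰ or better. Flag everything since the last good standard for reruns, because late CO2 may have been clipped by the integration window.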